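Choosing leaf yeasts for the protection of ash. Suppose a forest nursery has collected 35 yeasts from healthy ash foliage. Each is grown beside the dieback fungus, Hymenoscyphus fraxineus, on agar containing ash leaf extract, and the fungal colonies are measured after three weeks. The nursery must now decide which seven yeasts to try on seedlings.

Colony size does not establish survival, because arrested mycelium may recover and expanded mycelium may die. Transfer equal, yeast-free plugs from every fungal colony to fresh agar. After about two weeks, calculate vitality as 100 × treated regrowth/pathogen-only regrowth, excluding the plug. Zero suggests killing. Use at least two pathogen strains, since one may survive what kills another, and include a non-antagonistic yeast, since even inactive neighbours reduce growth. Prefer yeasts combining low vitality in one strain with above-baseline inhibition of the others. Advance strong reversible inhibitors too, as killers are not known to protect seedlings better.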